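RNA stuck to an antibody-coated bead can outlast both washing and nuclease. When such beads hold vesicles for loading by electric pulses, this residue counts as cargo, and pulsed samples resemble unpulsed controls. Any support that gathers material indiscriminately can drown the contrast that an experiment was built to show.

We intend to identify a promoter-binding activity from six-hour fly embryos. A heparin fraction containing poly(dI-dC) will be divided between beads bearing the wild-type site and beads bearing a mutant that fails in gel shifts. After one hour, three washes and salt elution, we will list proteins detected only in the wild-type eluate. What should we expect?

The mutant beads correspond to the unpulsed control, and adhering extract proteins to the residual RNA. Expect a long list, quite possibly without a clear leader. There is a further hazard here: some factor binds mutant beads, so the list may omit it altogether.

Carrier RNA lowers the vesicle background, but competitor DNA may not suffice here. Add a crossed round, clearing sticky proteins from both halves while depleting the control of factor. Keep the first supernatants, putting the one from mutant beads on fresh wild-type beads and the one from wild-type beads on fresh mutant beads. After another cold hour, wash identically and elute in steps to 1 M KCl. Submit the fraction that shifts the probe and its control. The evidence is slender and background will remain, so rank candidates by spectra and distinct peptides.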